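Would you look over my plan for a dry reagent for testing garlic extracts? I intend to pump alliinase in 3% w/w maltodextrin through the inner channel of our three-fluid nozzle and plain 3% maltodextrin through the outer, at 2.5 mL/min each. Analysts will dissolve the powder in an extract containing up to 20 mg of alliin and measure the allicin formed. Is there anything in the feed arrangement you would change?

Your arrangement is fine as it stands. An inner enzyme feed becomes a problem when alliin is sprayed alongside it in the outer channel. In maltodextrin at equal flows, that powder ends up short of usable alliin and makes over a fifth less allicin than one with the feeds reversed. Your outer stream contains only carrier. The alliin first arrives with the extract, so none of it can be lost in the dryer.

Dry the reagent gently, with 120 °C at the inlet and no more than 50 °C at the outlet. Stay with maltodextrin, in which alliinase retains nearly full activity under mild drying, and pack the powder in tightly closed, dry vials.

Portion it to supply about 2 mg of alliinase per test, which is one tenth of your largest alliin load. For routine batch release, dissolve one portion with a 20 mg alliin standard and leave it for an hour. Complete conversion corresponds to 9.2 mg of allicin. Go ahead with the enzyme in the inner channel, as you planned.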